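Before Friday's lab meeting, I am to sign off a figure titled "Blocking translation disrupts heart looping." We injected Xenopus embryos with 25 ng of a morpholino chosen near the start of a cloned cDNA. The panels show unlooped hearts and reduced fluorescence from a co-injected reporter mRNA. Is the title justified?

It is not yet, because our reporter never undergoes splicing. In the real transcript, a target divided between exons can provoke intron retention with only about 12 contiguous bases matched, although how commonly is unknown. A target contained in an internal exon can trigger skipping, even over the AUG. I will find our site in the genome, then compare 25 ng embryos with control-injected siblings by RT-PCR from the surrounding exons, using DNase and no-reverse-transcriptase controls. Any longer or shorter band gets sequenced. Meanwhile, the title should say "morpholino injection."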